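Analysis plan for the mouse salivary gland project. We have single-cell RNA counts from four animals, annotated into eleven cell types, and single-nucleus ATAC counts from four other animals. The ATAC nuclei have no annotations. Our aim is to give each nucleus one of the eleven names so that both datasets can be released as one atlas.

We will integrate the counts with GLUE, withholding cell-type labels from training. Each nucleus will then take the majority label of its 30 nearest RNA cells in the joint embedding.

We will not add an RNA-label cross-entropy classifier to the integration. Although it can sharpen RNA clusters, it usually fails to improve transfer, and with GLUE it tends to lower accuracy even for types present in both datasets. Any benefit is method-specific and must be demonstrated on independently annotated ATAC cells. We have none, so the unsupervised default stands.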